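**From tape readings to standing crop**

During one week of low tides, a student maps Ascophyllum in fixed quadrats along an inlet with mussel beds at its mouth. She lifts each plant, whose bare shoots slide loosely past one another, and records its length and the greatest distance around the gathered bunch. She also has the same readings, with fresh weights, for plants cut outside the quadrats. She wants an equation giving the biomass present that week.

Each girth reading arises from packing shoots side by side into a roughly circular bundle. A circle of circumference C has area C²/(4π). If plants have similar shapes, their volume is proportional to that area times length, L. With similar packing and tissue density, mass B is therefore proportional to L × C². Allowing shape to change with size gives ln(B) = a + b ln(L × C²).

This reasoning requires the tape to enclose only seaweed. It fails when mussels are bound into the canopy, since multiplying C by 1.1 multiplies C² by 1.21, and separating the bound shoots breaks them. Monitoring that must continue through such years uses circumference 2–3 cm above the holdfast, at some cost in precision.

Here the shoots are bare and move freely, and only this week's biomass is wanted. The assumption holds, so her maximum circumferences are the right data. She should estimate a and b from the weighed plants, then calculate each standing plant's mass as exp(a + s²/2) × (L × C²)^b, where s² is the residual variance on the log scale. Summing and dividing by quadrat area gives the standing crop.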